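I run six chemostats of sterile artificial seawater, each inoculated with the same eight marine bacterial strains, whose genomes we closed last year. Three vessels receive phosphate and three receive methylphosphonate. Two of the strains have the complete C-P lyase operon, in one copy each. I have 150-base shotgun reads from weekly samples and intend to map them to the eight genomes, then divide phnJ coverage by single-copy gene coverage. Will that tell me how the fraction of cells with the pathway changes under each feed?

Yes, it will. A lone marker becomes unreliable when short reads from a community of unknown membership are searched against protein references. Fragments of other proteins can then be counted as the marker, and several required subunits must be compared to expose the excess. Your vessels hold eight strains with closed genomes. Each read can be placed against its true source, any similar genes are in the reference to attract their own reads, and you already know that each phnJ comes with the rest of the operon. Go ahead as planned.

1. Trim adapters and poor-quality ends, and build one nucleotide index containing all eight genomes, including their plasmids.

2. Map each sample to that index and keep confidently placed reads, applying the same filter to every gene. Glance at the overall mapping rate, as you would for any culture, to confirm that the vessel stayed clean.

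3. Calculate mean depth across phnJ in each of the two carriers, and add the two values.

4. Choose several universal single-copy genes. For each, add its depth across all eight strains, and then average these totals. This represents the whole population.

5. Divide the summed phnJ depth by that average and multiply by 100. The result is the percentage of genomes carrying the pathway, which approximates the percentage of cells.

6. Plot the percentage by week for each vessel, and compare feeds with the vessel as the unit of replication. You have three replicates per feed, since weekly samples from one chemostat are repeated measurements.

Describe the result as the share of the community that carries C-P lyase. How quickly those cells consume methylphosphonate is a separate question that needs a rate measurement.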